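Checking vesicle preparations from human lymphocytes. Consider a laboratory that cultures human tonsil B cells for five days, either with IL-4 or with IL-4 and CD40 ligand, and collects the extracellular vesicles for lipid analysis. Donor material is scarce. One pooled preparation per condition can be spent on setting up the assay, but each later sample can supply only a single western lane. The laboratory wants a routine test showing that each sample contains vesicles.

The customary approach is to pick one tetraspanin that the cells express and demand it of every sample. This can reject sound preparations, because the tetraspanins detectable in vesicles can change with the stimulus. Mouse splenic B cells illustrate the problem. After seven days in IL-4 alone, their vesicles blot reliably for CD9 but not for CD81 or CD63, so CD9 is used to qualify them. CD81 becomes strong with lipopolysaccharide, and CD63 with lipopolysaccharide plus IL-4.

That pattern has limited support and cannot be assumed for another species, stimulus or culture length. The tonsil laboratory should therefore blot each pooled preparation for all three proteins, using antibodies against the human forms and about 10 µg per non-reduced lane. Processed cell-free medium reveals any signal from serum. The routine marker should be one that is clearly detected in both conditions.

Later samples pass when that marker exceeds the medium control and calnexin is undetectable, provided a cell lysate shows calnexin. A missing marker band should be checked against a known positive before the sample is discarded.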